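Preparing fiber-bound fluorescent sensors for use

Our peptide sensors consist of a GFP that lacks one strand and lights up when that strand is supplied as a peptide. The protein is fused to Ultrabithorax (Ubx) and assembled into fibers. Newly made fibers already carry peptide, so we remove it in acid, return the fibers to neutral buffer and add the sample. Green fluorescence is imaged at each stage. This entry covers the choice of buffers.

Ubx is positively charged, while negative residues ring the sensor's emptied pocket. They appear to stick together on neutralization, blocking rebinding.

1. Strip at pH 2.0 with 1.0–1.25 M NaCl, so that the charges are already screened when the pH rises.
2. Refold at that same salt concentration, because 0.5 M is too little to restore sensing.
3. Avoid 1.5 M, since high background hides the response.
4. Compare fibers with and without fresh peptide, because this range rests on one sensor and few replicates.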